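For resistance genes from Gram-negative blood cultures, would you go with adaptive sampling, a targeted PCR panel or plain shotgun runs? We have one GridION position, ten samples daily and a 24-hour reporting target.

I'd go with plain shotgun runs. Positive broths are already mostly bacterial DNA, so adaptive sampling adds little. Remove human reads computationally and skip host depletion, which gains only about 1.6-fold and may leave impurities that kill pores.

Put 1 to 1.5 mL of untreated broth straight into a kit that removes inhibitors, such as QIAamp BiOstic Bacteremia, since the bottle anticoagulant SPS follows DNA through ordinary columns. Bead clean if the 260/230 is below 2.2. Rapid barcode about 200 ng per sample, pool all ten if clean and allow 15 to 20 hours with live basecalling. Aim for at least 25x each, ideally 200 Mb of bacterial sequence, then use Flye and AMRFinderPlus. Budget for a flow cell every day or two, and keep phenotypic testing, because genes predict porin and efflux resistance poorly.

A PCR panel is better if you only need the main carbapenemases and CTX-M, or if bottles that miss the daily batch must still meet the 24 hours.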